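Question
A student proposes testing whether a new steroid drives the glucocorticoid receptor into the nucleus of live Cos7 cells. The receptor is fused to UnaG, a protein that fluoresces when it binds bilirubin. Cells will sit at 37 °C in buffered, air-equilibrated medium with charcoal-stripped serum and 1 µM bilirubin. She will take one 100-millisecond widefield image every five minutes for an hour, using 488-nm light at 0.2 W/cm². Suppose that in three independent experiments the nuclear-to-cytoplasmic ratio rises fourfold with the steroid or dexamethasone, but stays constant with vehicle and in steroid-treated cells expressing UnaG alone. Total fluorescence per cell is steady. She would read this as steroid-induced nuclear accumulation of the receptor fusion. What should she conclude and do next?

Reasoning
The recorded quantity is a ratio of nuclear to cytoplasmic fluorescence. It reports receptor distribution provided that the tag stays on the receptor, a similar fraction of tags holds bilirubin in each compartment, and the imaging does not alter that fraction.

Bilirubin supply is the first possible gap. Stripping serum can remove it, but it has been restored at 1 µM, and UnaG is known to bind it very tightly. A steroid effect on bilirubin uptake or tag brightness should also affect UnaG alone and would probably change total fluorescence. Neither happens.

Light is the next candidate, because blue illumination can destroy bound bilirubin and leave UnaG dark until a fresh molecule binds. Each exposure here delivers only 0.02 J/cm², or about 0.26 J/cm² across thirteen frames, with five minutes between them for recovery. That is a very small dose. Vehicle cells receive the same light without a change in ratio, and the steady total signal argues against meaningful bleaching.

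Selective loss of cytoplasmic receptor could raise the ratio without any import, but it would lower total fluorescence. Cleavage would release a small tag that spreads through the cell, which is a poor explanation for strong nuclear enrichment matching the dexamethasone response. Cell rounding and out-of-focus light can distort widefield ratios, yet they should also distort the steroid-treated UnaG control, and a fourfold rise is large for such effects. Background glucocorticoids are reduced by stripping and shared with the vehicle condition.

None of these alternatives fits the observations, and the result has held in three independent experiments. She can conclude with high confidence that the steroid causes nuclear accumulation of the receptor fusion in Cos7 cells. That claim does not extend to direct binding or transcriptional activation, which are separate questions. No further control is needed for it. She should report the result as proposed and proceed, with the same imaging conditions, to a concentration series comparing the potency and kinetics of the new steroid with those of dexamethasone.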